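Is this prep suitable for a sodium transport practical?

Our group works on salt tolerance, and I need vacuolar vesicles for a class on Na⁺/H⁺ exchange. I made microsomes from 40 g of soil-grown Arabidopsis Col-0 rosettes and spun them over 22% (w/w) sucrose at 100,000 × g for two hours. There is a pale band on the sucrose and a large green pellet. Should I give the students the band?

Best answer: Yes. A 22% step loses tonoplast when the vesicles are denser than about 1.09 g/mL. That is a concern in Salicornia bigelovii shoots, where they band at an estimated 26–31% sucrose, and it justifies mapping similar, uncharacterized succulents on a continuous gradient first.

Your material is Arabidopsis, for which the light cut is well established, so there is no need to redesign it. Collect the pale band, dilute it in buffer, pellet it and resuspend gently. Before class, make the usual check for bafilomycin-sensitive fluorescence quenching that ammonium reverses.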